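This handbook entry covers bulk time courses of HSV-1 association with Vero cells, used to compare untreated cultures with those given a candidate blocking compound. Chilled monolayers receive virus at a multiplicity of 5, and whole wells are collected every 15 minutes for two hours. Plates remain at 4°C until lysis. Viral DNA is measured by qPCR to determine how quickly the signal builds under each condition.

Expression time courses benefit from 39°C and a multiplicity near 20 because onset varies even after nuclear entry. These cells stay cold, so virus remains at the surface and that variation never arises. Use the standard procedure.

1. Keep the planned dose and temperature, because warming would allow entry.
2. Wash each well three times with cold PBS before lysis to remove unbound virus.
3. Divide viral copies by copies of a host gene to correct for cell recovery.
4. Plot that ratio against time for each condition, since it directly tracks attachment.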